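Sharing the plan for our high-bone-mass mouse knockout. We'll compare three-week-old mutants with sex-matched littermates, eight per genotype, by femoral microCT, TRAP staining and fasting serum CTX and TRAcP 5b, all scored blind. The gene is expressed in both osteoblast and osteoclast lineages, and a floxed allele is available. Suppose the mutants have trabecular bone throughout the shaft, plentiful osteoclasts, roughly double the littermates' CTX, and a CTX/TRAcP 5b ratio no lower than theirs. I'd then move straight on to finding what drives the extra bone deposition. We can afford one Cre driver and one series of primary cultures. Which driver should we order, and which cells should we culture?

Moving straight to deposition assumes that high CTX proves the osteoclasts work, so I'd test that against the anatomy. At three weeks, the femoral shaft should have an open marrow cavity, cleared by resorption. Trabeculae throughout it, alongside plentiful osteoclasts, look much more like osteoclast-rich osteopetrosis, in which the cells form but resorb poorly. Excess formation with high turnover can also fill marrow, but it is the less likely route this early.

Can the serum results overrule that? Fasting, matched littermates and blinding make feeding, age and scoring bias poor explanations, so I'd accept the doubling as real. However, CTX reports collagen fragments from the whole animal, and these mutants would have far more bone surface and many more osteoclasts. Weak activity over that surface could yield a high total. In a rapidly growing pup, fragments might also come from collagen breakdown that removes little mineralized bone. Dividing by TRAcP 5b seems to correct for cell number, but it is only a proxy for that, and it cannot tell you where the CTX arose. A preserved ratio is some evidence against a defect, though too indirect to outweigh an uncleared shaft.

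I therefore think impaired resorption is more likely than extra deposition. Osteoblasts could still be responsible indirectly, but inadequate RANKL support should leave few osteoclasts, which favours a fault within the osteoclasts here.

For the driver, Ctsk-Cre deletes well in mature osteoclasts but also reaches periosteal cells and osteocytes, blurring the very distinction you need. I'd order LysM-Cre and confirm deletion in osteoclasts, since it can be incomplete. Culture osteoclasts from your existing knockouts and littermates with M-CSF and RANKL, using spleen precursors because marrow will be scarce. Grow them on bone or dentine and measure pit area and depth relative to osteoclast number. My expectation, held with moderate confidence, is that they will differentiate readily and excavate poorly.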